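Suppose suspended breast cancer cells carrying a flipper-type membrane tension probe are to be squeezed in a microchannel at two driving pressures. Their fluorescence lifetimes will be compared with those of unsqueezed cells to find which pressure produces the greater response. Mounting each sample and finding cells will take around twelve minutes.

Ordinarily one images live, but that measures whatever remains after mounting. In suspended MCF-7 cells stained alive, paraformaldehyde fixation one minute after compression gives a lifetime about a tenth above fixed controls, while fixation ten minutes later gives no rise. The delay that counts therefore ends at fixation, which you can schedule. Fixing may also shift the baseline, so calculate response = (fixed squeezed lifetime / identically fixed control lifetime) − 1. Confirm that hypoosmotic cells exceed isotonic ones both live and fixed, then fix at one minute for both pressures.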